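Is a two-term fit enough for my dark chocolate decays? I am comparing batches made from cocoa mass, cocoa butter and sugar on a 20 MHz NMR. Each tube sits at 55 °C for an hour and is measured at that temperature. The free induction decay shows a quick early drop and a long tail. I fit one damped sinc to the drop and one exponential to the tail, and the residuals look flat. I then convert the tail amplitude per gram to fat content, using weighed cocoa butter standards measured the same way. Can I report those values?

Yes, that is a sound way to get them.

Fitting one function per phase causes trouble when cocoa butter contains crystals and you try to say which kind they are. One sinc tends to leave part of the β/β′ signal unexplained, and a Gaussian meant for α absorbs it. The fit can then report plenty of α in fat that has none. That problem calls for a combined FID and CPMG decay, fitted with range-restricted distributions.

Your tubes are at 55 °C, well above the melting point of every cocoa butter polymorph. There are no fat crystals to misassign. The quick drop comes from sugar and cocoa solids, and the tail is essentially molten fat. Their decay times are far apart, so your two terms separate them well.

Carry on dividing the tail amplitude by the standards' signal per gram of fat, and then by the sample mass. Keep the gain, temperature and filling height consistent, and let the signal recover fully between scans. Run replicates, and remember that an unusually damp batch can add water signal to the tail.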